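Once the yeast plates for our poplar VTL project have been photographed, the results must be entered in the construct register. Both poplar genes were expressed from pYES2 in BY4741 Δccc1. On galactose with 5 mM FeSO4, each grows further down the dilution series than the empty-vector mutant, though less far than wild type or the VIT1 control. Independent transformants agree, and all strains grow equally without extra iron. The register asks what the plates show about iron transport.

Most people would first score the spots against the empty-vector mutant, and that is correct here.

1. **Accept the existing plates.** Retesting in DY150 is needed when a VTL fails in BY4741, because that background can conceal rescue. Both poplar genes visibly improve growth, so there is no negative to retest.
2. **Enter partial complementation and name the strain.** Rescue need not reach wild-type levels.
3. **Conclude that the result supports iron export from the cytosol.** Growth alone cannot establish the iron's destination, metal specificity or the proteins' location in poplar.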